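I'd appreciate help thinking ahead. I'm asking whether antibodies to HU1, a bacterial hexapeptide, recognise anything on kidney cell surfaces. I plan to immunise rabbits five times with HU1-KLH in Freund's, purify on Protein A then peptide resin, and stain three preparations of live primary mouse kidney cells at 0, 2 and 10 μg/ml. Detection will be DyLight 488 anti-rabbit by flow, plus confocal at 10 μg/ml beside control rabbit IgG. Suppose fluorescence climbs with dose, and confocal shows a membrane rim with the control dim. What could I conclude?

You could reasonably conclude that your anti-HU1 antibodies recognise something on the surface of mouse kidney cells. Intact live cells exclude IgG, and the membrane rim supports that location.

A dose response alone could reflect sticking, but general IgG adhesion or Fc receptor binding should also brighten the control at the same concentration, and 10 μg/ml is an ordinary staining dose. The peptide resin should remove most antibodies against KLH and the adjuvant, leaving too little to be a likely source of a clear rim.

The target's identity and any role in disease would remain open. Immunoprecipitation from membrane fractions, followed by mass spectrometry, is the natural next step.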